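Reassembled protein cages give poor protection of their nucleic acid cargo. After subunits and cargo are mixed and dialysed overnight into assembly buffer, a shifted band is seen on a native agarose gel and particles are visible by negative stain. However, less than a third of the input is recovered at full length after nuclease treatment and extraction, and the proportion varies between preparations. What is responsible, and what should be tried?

The likeliest cause is incomplete shells that admit nuclease, followed by cargo bound outside. Both give a gel shift and plausible particles.

Repeat the gel after adding 0.5 M NaCl. Released cargo suggests surface binding, while retained but digestible cargo suggests leaky shells. Also extract an undigested sample, and one spiked with cargo after quenching, to reveal prior degradation, extraction losses or surviving nuclease. Use EDTA, then SDS and proteinase K, before extraction.

For better closure, titrate two- to fourfold more protein per cargo, dialyse stepwise and purify by SEC. For surface binding, screen 150 to 500 mM salt during assembly. Freshly purified subunits should reduce variability.

If protection remains poor, try shorter cargo in case it protrudes, and Benzonase if using RNase A, which can enter larger pores.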